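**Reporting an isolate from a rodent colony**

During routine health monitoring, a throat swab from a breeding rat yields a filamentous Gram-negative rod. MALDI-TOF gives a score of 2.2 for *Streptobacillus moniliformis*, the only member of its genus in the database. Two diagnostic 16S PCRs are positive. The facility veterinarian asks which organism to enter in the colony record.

Report "*Streptobacillus* sp.", with *S. moniliformis* noted as presumptive. A sister species with roughly 90% genome identity can share enough protein peaks and primer sites to score above 2.0 and pass both PCRs, even when distant relatives score poorly. To name the species, compare nearly complete 16S and concatenated *groEL*, *recA* and *gyrB* sequences with type strains. Resolve doubts by average nucleotide identity, whose species boundary is 95–96%. Evidence for these false matches is limited and mixed, so test your own database with the closest sequence-confirmed relative.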